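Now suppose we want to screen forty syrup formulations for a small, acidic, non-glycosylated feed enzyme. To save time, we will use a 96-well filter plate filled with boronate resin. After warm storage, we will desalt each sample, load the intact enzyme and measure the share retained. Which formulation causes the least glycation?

Load in 100 mM ammonium acetate, pH 8.6, skip the magnesium, and elute with 400 mM sorbitol in that buffer. Why? The traditional 250 mM, or added magnesium, increases column binding of at least one such protein even when unstressed, so you would probably be overcounting glycation. At 100 mM, little of its glycated form slips through. Our plate may behave differently, so try unstressed and stressed enzyme in duplicate at both strengths. If dilution takes a high control down to a few percent and the stressed wells stay consistently higher, screen at 100 mM.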